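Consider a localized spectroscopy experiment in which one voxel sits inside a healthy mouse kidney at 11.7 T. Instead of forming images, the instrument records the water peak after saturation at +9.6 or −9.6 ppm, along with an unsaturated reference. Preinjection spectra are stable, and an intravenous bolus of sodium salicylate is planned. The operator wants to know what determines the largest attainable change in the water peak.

The voxel reports salicylate present in the kidney, regardless of what was in the syringe. With saturated signal Mz and reference M0, define ST = 1 − Mz(+9.6 ppm)/M0. For modest effects at fixed pH, relaxation and saturation, subtracting baseline gives ΔST ≈ aC, where C is local salicylate concentration and a is a constant.

Write C = Df, with D the concentration of drug delivered and still present, and f the fraction existing as salicylate. Aspirin begins with f = 0, so assuming equal D predicts a weaker signal. However, esterases close that gap within minutes. Thereafter, the signal ratio between agents approaches their ratio of D, which can exceed one. Expect aspirin DL-lysine to give quicker and roughly threefold greater renal contrast. Weaker albumin binding is a possible but untested reason.

Accordingly, compare fresh 300 mM solutions of both, injecting 100 µL once tolerability is established. Apply 6 µT for 3 seconds every 10 seconds for 60–70 minutes, and evaluate ΔST at the shared 30–40 minute maximum. The factor is tentative, so test the assumption of constant a with T1 measurements, and include a lysine-only control.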